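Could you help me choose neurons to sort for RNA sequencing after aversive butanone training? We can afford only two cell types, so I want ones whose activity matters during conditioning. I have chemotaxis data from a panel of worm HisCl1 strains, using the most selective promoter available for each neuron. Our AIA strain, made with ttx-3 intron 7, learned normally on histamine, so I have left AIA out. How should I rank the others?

Your shortlist may wrongly omit AIA, because selective silencing can leave learning intact, probably through compensation by other cells. Before ranking, test a gcy-28d HisCl1 line that labels AIA plus additional neurons. If histamine during training blocks learning, express sense and antisense HisCl1 RNA in that line from the long ins-1 promoter to spare AIA. Check the knockdown's reach by targeting GFP the same way, watching ASI particularly. If learning comes back, return AIA to your list as one member of the circuit. Treat the panel's other negatives as unresolved too.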